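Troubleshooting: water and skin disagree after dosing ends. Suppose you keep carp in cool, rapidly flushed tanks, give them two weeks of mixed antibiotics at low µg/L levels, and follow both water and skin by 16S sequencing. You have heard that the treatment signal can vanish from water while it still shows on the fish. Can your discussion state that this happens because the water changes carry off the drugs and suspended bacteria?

No, offer that only as a candidate. After one clean week, water is hard to tell from controls, although individual taxa can stay depleted, while skin divergence shrinks but remains detectable for at least two weeks. Flushing could account for this, yet so could partial recovery in both, with the remnant visible only where sampling is heavier. Using equal numbers of water and skin samples, compare treated-to-control with control-to-control distances on each date, and check the affected taxa. Describe the water by its own result, and present both explanations as possibilities.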